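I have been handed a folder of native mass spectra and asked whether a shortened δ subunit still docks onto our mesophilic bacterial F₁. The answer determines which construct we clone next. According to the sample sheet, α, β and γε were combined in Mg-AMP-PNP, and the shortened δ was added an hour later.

A quick verdict of "no binding" could blame the truncation when δ had no ring to bind. AMP-PNP can leave complexes one αβ pair short, and δ seems to need all three. I will first look for M(γε) + 3[M(α) + M(β)], roughly 380 kDa before adding δ. If the ladder ends near 270, I will request assemblies with ADP and ATPγS, alongside ATP and full-length δ controls at identical settings. Reports on this analogue conflict, so I must check our enzyme. I will score docking only where complete rings exist.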